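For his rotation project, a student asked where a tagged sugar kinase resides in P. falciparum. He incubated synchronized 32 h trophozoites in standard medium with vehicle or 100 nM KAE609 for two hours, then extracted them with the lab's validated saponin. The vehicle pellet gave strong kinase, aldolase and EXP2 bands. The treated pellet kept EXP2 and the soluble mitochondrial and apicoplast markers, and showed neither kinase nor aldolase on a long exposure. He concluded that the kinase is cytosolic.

Saponin lets cytosolic proteins out of KAE609-treated trophozoites, while proteins enclosed in organelles can stay in the pellet. Some cytosolic proteins leave less readily than aldolase, which causes trouble when a target band survives a modest dose and is called organellar. Such a band needs a 2 h comparison of vehicle, 100 nM and 1 µM, with the verdict drawn from 1 µM.

His kinase left no band to explain. Too little drug causes excess retention, so it cannot account for complete loss. His retention value, the treated kinase/EXP2 ratio over the vehicle ratio, is zero within the sensitivity of the blot.

The remaining controls also hold. The stage and medium were suitable, and the vehicle lane shows that release required the drug. EXP2 shows that he recovered the pellet, while the luminal markers argue against the kinase having spilled from broken mitochondria or apicoplasts.

His reading stands, and a higher dose is unnecessary. He can report that the detectable kinase behaves as a cytosolic protein in trophozoites.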